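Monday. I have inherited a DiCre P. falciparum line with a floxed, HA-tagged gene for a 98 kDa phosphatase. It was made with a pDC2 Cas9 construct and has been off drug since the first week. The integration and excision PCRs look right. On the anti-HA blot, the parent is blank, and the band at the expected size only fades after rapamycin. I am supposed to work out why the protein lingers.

I should repeat the blot with a stage-matched line expressing the same Cas9 but no tagged target, after checking our plasmid map for HA. Cas9 from pDC2 can carry 3xHA and persist off drug, running near 168 kDa with a presumed fragment near 95. That could be my lingering protein, and the parent would never show it.

The control only counts if I see its 168 kDa band. I'll run a long gel and image everything. My phosphatase should be missing from both controls and vanish with rapamycin. Anything unchanged and shared with the Cas9 line stays out of my densitometry.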